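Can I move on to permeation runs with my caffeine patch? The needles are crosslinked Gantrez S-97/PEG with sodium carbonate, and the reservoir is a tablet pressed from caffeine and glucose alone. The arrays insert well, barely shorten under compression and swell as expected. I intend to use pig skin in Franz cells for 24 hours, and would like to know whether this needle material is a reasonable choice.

It is reasonable, so carry on. The compatibility worry with this gel arises under reservoirs rich in hydroxypropyl-β-cyclodextrin, which can make the tips break off in skin despite good dry strength. Your tablet contains only caffeine and glucose, so that trigger is absent, and glucose is not known to have the same effect. Caffeine also dissolves well enough in water to need no complexing agent. Keep your arrays, run replicate cells and plot cumulative permeation per unit area, correcting for sampling. Give the needles their routine inspection on removal.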